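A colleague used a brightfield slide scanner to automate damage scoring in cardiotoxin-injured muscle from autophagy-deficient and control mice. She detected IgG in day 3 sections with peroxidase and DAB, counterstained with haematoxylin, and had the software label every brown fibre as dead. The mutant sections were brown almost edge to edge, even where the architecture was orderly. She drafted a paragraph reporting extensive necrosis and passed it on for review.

The scanner has measured permeability, which these fibres may survive. Reclassify brown fibres as leaky wherever size and shape are normal, nuclei are peripheral and surrounding infiltrate is absent. Count as necrotic those ringed or invaded by inflammatory cells. Dystrophin staining would not settle this, since both kinds internalise it. Survival is not firmly established, so examine equivalent regions around day 6: full-sized, unstained fibres with peripheral nuclei favour it, while small, centrally nucleated fibres imply replacement. Until then, the paragraph should claim only increased permeability in the orderly regions.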